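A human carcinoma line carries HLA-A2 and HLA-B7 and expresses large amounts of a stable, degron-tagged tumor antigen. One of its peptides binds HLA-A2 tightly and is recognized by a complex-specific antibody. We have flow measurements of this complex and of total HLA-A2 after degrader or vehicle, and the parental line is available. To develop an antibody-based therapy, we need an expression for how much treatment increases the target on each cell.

Start with how complexes arise. Class I needs peptide to leave the endoplasmic reticulum efficiently and remain stable. Let untreated cells display E epitope complexes and B other HLA-A2 complexes, giving a total T = E + B.

Degradation releases peptides from hours of accumulated protein, adding D epitope complexes. If these only replace others, T stays constant. If peptide is limiting, they can recruit additional molecules, and the total approaches T + D.

True induction is F = (E + D)/E. If the total rises G-fold, normalizing to it yields F/G, which understates the gain in antibody targets.

Therefore, subtract the fluorescence of stained antigen-free cells and calculate F = treated/untreated directly. The degrader-dependent percentage is 100 × (1 − untreated/treated). Report totals separately, and sample from 30 minutes to a day, since presentation can peak early.

To test specificity, stain HLA-B7, provided it does not bind the epitope, and treat parental cells too. A rise confined to HLA-A2 in expressing cells supports increased supply. Rising totals have been seen in only one mouse line, so measure G in yours.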